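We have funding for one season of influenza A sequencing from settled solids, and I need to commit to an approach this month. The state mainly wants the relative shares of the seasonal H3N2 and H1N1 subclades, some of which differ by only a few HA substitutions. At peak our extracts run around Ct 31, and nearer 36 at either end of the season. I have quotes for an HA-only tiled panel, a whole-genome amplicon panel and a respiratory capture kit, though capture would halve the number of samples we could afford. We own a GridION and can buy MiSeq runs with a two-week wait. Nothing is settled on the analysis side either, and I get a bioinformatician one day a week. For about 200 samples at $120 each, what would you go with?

I'd use the HA-only tiled panel on your GridION. HA defines the subclades the state wants, so it puts your reads where they count. Whole-genome amplicons are better if NA or antiviral resistance becomes a requirement. Capture makes sense for tracking several viruses, but here it halves your sampling without reliably rescuing weak extracts.

Before ordering, check the primers against recent H3N2 and H1N1 sequences and confirm that the amplicons are short, ideally 250 to 400 bases, because RNA in solids is fragmented. Spend about $2,000 of your $24,000 on a pilot with archived extracts spanning Ct 31 to 36, plus known mixtures diluted in negative extract. Reserve another 10% for repeats.

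Use R10.4.1 flow cells, super-accuracy basecalling and native barcodes required at both ends. Start with about 24 libraries per run, including a blank and a mixture control, and aim for 1,000 reads per amplicon. Check the cost at your real batch size, since small weekly runs can break the budget. If the pilot cannot recover a 10% subclade at good input, send the amplicons for MiSeq sequencing. That is also the better choice if the state only needs an end-of-season report.

Template will be your main limit. At Ct 36 you may be sampling only a handful of molecules, which extra reads cannot fix. Put most of your effort into samples below about Ct 34, run duplicate RT-PCRs, and barcode some duplicates separately to measure agreement. At either end of the season, pool and concentrate extracts by site and week, falling back on subtype digital PCR if duplicates disagree.

For analysis, have your bioinformatician build one pipeline using minimap2, primer trimming and Freyja, with separate H1 and H3 references matching its influenza barcodes. Confirm that those include this season's subclades, and record the version. Report shares within each subtype, merging subclades whenever their distinguishing sites lack coverage, and agree on that rule with the state now.

Even at good depth, one barcode per subclade can misallocate shares when circulating strains carry a neighbor's substitutions, so test the pipeline on simulated mixtures of real, recent HA sequences. If close subclades get confused, merge them or try WEPP, which fits individual haplotypes from a full mutation-annotated tree before summing by subclade. Its benefit for influenza HA on nanopore is uncertain, so check it on the same mixtures before switching.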